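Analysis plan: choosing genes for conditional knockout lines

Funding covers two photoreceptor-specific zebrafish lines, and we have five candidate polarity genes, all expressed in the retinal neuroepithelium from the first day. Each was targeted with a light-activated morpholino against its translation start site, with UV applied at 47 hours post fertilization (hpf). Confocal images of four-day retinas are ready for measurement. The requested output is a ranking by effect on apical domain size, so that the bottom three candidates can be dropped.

The UV exposure came only five hours before photoreceptors start differentiating, at about 52 hpf, in tissue that had long been making these proteins. Blocking translation can take nearly a day to deplete such a supply. A ranking from these images could therefore favor whichever proteins vanish fastest and discard an essential but stable one. No candidate will be dropped on the existing data. The ranking will be built as follows.

1. Reschedule the knockdowns to onset minus lead time. With an initial lead of 22 hours, this is 30 hpf. Overlap with early retinal development is acceptable, as protein made earlier probably bridges it for some time.

2. Qualify each reagent. Hybridize it with its photocleavable sense strand at about 1:1, and require that irradiation at 5 hpf mimic the uncaged morpholino.

3. Test 24, 30, 36 and 42 hpf for each gene, selecting the latest that combines a robust effect with normal lamination. Support for the 22-hour figure is slight, and the five proteins need not share one lag.

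4. Immunostain at 52 hpf. A gene with no phenotype and persisting protein is recorded as untested.

5. Fix injected, never-irradiated siblings alongside each group, and inspect them for effects of leaky caging.

6. Tabulate photoreceptor numbers, then calculate apical fraction as A/B. A runs from the outer limiting membrane to the inner segment tip, and B runs from the outer plexiform layer to that tip. Flag severe cell loss separately, because the shape of a few survivors is hard to interpret.

7. Where a direct inhibitor exists, apply it at 50 hpf as an independent test of a late requirement.

Candidates with confirmed depletion will then be ordered by their reduction in apical fraction relative to siblings. A gene will be rejected for lack of effect only if its protein was depleted at onset and its photoreceptors still developed normally.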